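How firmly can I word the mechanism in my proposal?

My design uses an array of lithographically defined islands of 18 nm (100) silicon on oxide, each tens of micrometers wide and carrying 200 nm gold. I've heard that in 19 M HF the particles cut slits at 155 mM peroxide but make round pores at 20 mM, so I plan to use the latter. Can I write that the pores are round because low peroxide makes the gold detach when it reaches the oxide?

That sentence needs a "most likely". The leading explanation is that gold stays attached and continues cutting when peroxide is plentiful, yet comes away at the oxide when it is scarce, although low peroxide could instead simply make the particles creep more slowly.

You can be firm about the outcome, which applies to your islands as it does to a continuous film. At 155 mM, an HF-rich bath still lets the particles move laterally, opening slits narrower than 10 nm and up to several micrometers in length. At about 20 mM, the gold detaches and leaves round pores of roughly 4–5 nm, some with adjacent tracks. Intermediate levels of 40 and 80 mM are unreliable. Finding the gold gone afterward does not tell you when it left, or whether leaving is what kept the pore round.

Specify fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume for 60 seconds, with full precautions against potentially fatal HF contact. Then write: "Reducing peroxide to about 20 mM in 19 M HF gives round pores, most likely because the gold detaches upon reaching the oxide."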